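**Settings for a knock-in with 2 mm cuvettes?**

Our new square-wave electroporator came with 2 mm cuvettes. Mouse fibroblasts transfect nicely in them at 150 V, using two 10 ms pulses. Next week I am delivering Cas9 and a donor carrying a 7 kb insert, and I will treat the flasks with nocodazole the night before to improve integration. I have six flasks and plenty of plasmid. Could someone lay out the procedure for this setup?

**Best answer**

Turn the voltage down for those flasks. Overnight nocodazole makes fibroblasts much more sensitive to electroporation, so a program tuned on untreated cells can kill most of them. The cause is unconfirmed.

Field strength is voltage divided by gap. Your 150 V across 0.2 cm is 750 V/cm, equivalent to 300 V in a 4 mm cuvette. Aim for about 625 V/cm, which is **125 V** for you.

1. Add 0.7 µg/ml nocodazole 15 hours before harvest. Longer arrests can cost survival, and shorter ones can leave fewer cells after selection.
2. Suspend about two million cells in 250 µl Opti-MEM with 20 µg plasmid, checking your cuvette's capacity. Use ethanol-washed DNA at about 2 µg/µl, which helps survival with large plasmids.
3. Pilot arrested cells at about 113, 125 and 150 V, with two 10 ms pulses 10 seconds apart.
4. Next day, calculate survival as live pulsed cells divided by live cells in an equally seeded, arrested, unpulsed control. Keep the voltage giving the most live transfected cells.
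5. Score editing after about ten days, with PCR and sequencing across both junctions. Antibiotic resistance can persist without correct insertion.

Also consider dropping the overnight step, since it improves knock-in only slightly. Put untreated cells in the cuvette with 70 µg/ml nocodazole, deliberately 100 times the culture dose. That is 7 µl of 2.5 mg/ml stock in 250 µl total, or about 3% DMSO. Start at your usual 150 V, plate into drug-free medium, and change it after 15–18 hours. This can raise apparent knock-in severalfold.

Support comes from one reporter line, where deletions could mimic knock-in, and experience elsewhere is mixed. Treat these settings as starting points, and check the cuvette dose against matched DMSO before using all six flasks.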